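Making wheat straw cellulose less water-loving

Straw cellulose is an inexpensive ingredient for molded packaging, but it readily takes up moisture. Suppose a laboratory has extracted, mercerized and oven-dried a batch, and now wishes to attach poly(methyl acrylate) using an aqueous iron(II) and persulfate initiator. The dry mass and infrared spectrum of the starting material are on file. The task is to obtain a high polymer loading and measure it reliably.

The most consequential step comes a day before the reaction. It is natural to assume that mercerized cellulose is ready to use, but drying probably closes its pores and conceals the sites where chains would grow. Used directly, it may gain only a few percent in mass. Reswollen, the same material may nearly double.

Begin by stirring 0.5 g of dry fiber gently in 100 mL of water for 24 hours at room temperature. Keep this proportion, as either much less or somewhat more liquid can depress grafting.

Leave the fiber in that water, fit a condenser, and work in a fume hood. Warm to 40 °C and add equimolar ferrous ammonium sulfate and potassium persulfate. A few millimolar is a starting guess, to be adjusted by trial. After 10–15 minutes of stirring, slowly introduce distilled methyl acrylate to 0.24 mol/L. Hold at 55–65 °C for two hours.

Wash the solid with water, remove homopolymer by Soxhlet extraction with acetone for 72 hours, and dry. A second extraction should remove nothing further. Then calculate:

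Percent grafting = 100 × (final dry mass − initial dry mass) / initial dry mass.

The ester band near 1735 cm⁻¹ should be stronger than in the starting spectrum. Its presence alone is insufficient, since residual hemicellulose also absorbs there.

Poor yields are readily blamed on oxygen or on iron scavenging radicals. Yet nitrogen appears to offer no advantage under a condenser, and lowering the iron can make matters worse. Investigate swelling first, followed by temperature, persulfate and time. This tolerance of air may not hold for other initiators or open beakers, which also lose monomer.

These conditions rest on limited evidence from a different fiber. For straw, run soaked and unsoaked portions in replicate, and prolong the soak until grafting stops rising.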